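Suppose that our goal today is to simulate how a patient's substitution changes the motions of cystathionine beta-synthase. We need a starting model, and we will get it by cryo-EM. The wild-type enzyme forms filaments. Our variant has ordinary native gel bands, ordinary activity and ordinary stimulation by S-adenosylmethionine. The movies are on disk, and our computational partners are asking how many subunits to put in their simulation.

Whatever you pick becomes what they simulate. If you trace filaments, you may hand over a rare assembly and miss a grid covered in dimers. Why did the assays give no hint? Dimers can perform the reaction and answer the activator, and oligomers in a gel do not guarantee long polymers in ice.

So ask where the residue sits. Does it touch the next dimer, brace a backbone contact or turn during assembly? Then subtract the wild-type melting temperature from the variant's. An interface position, particularly with lower stability, tells you to search for dimers first.

Use blobs of dimer size and boxes 1.5–2 times the dimer's length. Run a bigger pick for tetramers, and apply no helical symmetry. Look through the micrographs and unbiased class averages, and trace filaments only when you find some.

Remember that these warnings rest on early evidence, and that grids do not tell you what happens in cells. Before giving your partners a subunit count, compare identically frozen wild type and check the solution by mass photometry.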